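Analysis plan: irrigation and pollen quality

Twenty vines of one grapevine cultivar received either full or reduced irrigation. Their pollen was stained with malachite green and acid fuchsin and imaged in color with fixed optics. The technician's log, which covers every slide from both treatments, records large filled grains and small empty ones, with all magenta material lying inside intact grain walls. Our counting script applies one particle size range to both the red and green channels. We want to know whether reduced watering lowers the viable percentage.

All of the fuchsin-stained material is inside intact grains, in both treatments, and that settles the choice of size filter. A shared minimum area causes trouble when viable grains carry small external blobs, probably expelled cytoplasm, which are counted in green but not in red and so exaggerate viability. Such material needs a higher minimum in green. These slides contain nothing for that higher minimum to remove, so we will use the existing script with its single range.

1. Each image will be split into channels. Red will supply the count of all grains, and green the count of grains with cytoplasm.
2. Each channel will receive its own intensity threshold. Dilation, hole filling, and erosion will make the objects solid, and a watershed will part those that touch.
3. We will measure a selection of grains from both treatments to confirm that the shared minimum lies below the smallest aborted ones, since missing them would shrink the denominator.
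4. The upper area limit will comfortably exceed the largest single grain, and circularity from 0.40 to 1.00 will be accepted.
5. We will count about 1,000 grains for each vine, from images holding around 30–280 apiece.
6. Counts will be totaled by vine, and viability calculated as 100 × green / red. Staining, rather than grain size, will decide which grains are viable.
7. As routine quality control, we will view the detected outlines on a few originals from each treatment and compare those fields with counts made by eye.
8. We will report the difference between treatment means with a 95% confidence interval, taking the unit to which irrigation was assigned as the replicate.

A lower value under reduced irrigation will be read at face value, as a smaller share of grains containing cytoplasm. Whether those grains germinate lies outside this measurement.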